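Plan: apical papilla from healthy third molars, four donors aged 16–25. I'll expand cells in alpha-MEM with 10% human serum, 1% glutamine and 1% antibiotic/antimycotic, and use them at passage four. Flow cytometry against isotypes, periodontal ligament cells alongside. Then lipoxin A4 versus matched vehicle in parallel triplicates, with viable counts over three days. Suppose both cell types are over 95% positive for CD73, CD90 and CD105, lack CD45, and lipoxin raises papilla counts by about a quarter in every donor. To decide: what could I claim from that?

The cells will be at passage four, which is worth a thought because mesenchymal cells eventually slow down and lose differentiation capacity in culture, often while keeping CD73, CD90 and CD105. For ageing to drive this result, though, the cultures would need to be nearing senescence, or the compared groups would need different culture histories. Passage four is an ordinary early working passage, and papilla cells from donors aged 16–25 normally grow well beyond it. Lipoxin and vehicle wells also come from the same culture and run side by side for only three days, so passage history cannot create the gap between them. Passage four is fine.

From the flow data, I can claim that both papilla and periodontal ligament cultures have the surface phenotype expected of mesenchymal stem/stromal cells, with no appreciable leukocyte contamination, and that they look alike on this panel.

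From the counts, I can claim that lipoxin A4, at the tested dose, increases viable papilla cell number by about 25% over three days relative to vehicle, consistently across four donors. I'll average the triplicates, show each donor's paired values, and analyse the log ratios with n = 4.

The plan goes ahead as written. The summary would read: "Lipoxin A4 increased the expansion of passage-four apical papilla cells with a mesenchymal phenotype by about a quarter in all four donors."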